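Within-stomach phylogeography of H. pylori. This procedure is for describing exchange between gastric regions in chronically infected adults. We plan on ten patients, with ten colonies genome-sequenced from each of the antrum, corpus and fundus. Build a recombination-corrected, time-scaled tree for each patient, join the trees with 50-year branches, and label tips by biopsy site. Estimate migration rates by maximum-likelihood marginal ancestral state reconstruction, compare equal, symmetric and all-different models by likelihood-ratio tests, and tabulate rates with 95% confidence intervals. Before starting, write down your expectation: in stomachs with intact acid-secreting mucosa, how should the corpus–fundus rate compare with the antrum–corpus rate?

What does a migration rate here actually respond to? It reflects how often close relatives carry different biopsy labels, relative to the branch length separating them. Corpus and fundus are adjacent and both lined with acid-secreting oxyntic mucosa, whereas the antrum has different glands and local acidity. A migrant should therefore establish more easily between corpus and fundus.

Could the reconstruction produce that ranking by itself? If exchange were really uniform, I would see similar mixing across all three pairs, and the equal-rates model would usually survive. Sampling is balanced and the models treat the labels alike, so nothing inherently favours corpus–fundus. To reverse a clear ranking, the method would have to misread distinct antral clades alongside interleaved corpus and fundus tips, which is unlikely. Direction of movement is more fragile, because it depends on uncertain ancestral states.

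I also wonder about the artificial 50-year branches. They add time during which no real migration occurred and could shift absolute rates. However, they are long enough to make patients largely independent, and most information about the ranking comes from close relatives within each stomach. A recent sweep could blur one patient's pattern, but is unlikely to reverse it across ten.

I expect the corpus–fundus rate to exceed the antrum–corpus rate, with antral isolates more often forming their own clades and the equal-rates model probably rejected. I would read this as more successful exchange within oxyntic mucosa, reflecting both movement and establishment, and expect individual patients to vary.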